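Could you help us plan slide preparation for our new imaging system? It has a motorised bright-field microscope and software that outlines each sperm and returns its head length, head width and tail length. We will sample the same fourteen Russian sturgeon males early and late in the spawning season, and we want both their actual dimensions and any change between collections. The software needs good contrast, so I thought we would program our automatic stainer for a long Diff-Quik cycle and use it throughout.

Change the stain to Spermac before you program anything. Diff-Quik swells Russian sturgeon sperm heads even after fixation, and your software will faithfully measure the enlarged outline. A long cycle gives marked swelling with only faint tails, while a very short one spares the heads but leaves almost no tail to detect. Plain eosin has much the same weakness. An automatic stainer cannot remove this bias by repeating it consistently, and because its size is unknown, you cannot subtract it or assume that it cancels between collections.

Use this plan on both dates:

1. Prepare smears and immerse them in the Spermac fixative for 5 minutes.
2. Let them air-dry for 15 minutes at 37 °C.
3. Stain for 1 minute in A, 1 minute in B and 1 minute in C, with a tap-water wash after every solution.
4. Air-dry the slides and capture calibrated images at 1000×.
5. Review the first few slides by eye before running the batch. Expect slender heads roughly 8 µm long and a little under 1.5 µm wide, with tails of around 50 to 55 µm. Rounded or much wider heads suggest swelling. If tails are much shorter, look for unstained tips and check that the software follows them to the end.
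6. Set the outlines to include the acrosome in the head and the midpiece in the tail, as those guide values assume.
7. Measure about 30 cells per male per collection. Log cells showing the filament of a reacted acrosome separately.
8. Calculate each male's means on each date and analyse the differences within males.

Spermac dimensions lie close to electron microscopy values, but the evidence is narrow and the choice among stains rests on visual judgement. Comparing some stained heads with unstained ones is a useful check on your own system. If adjusting times ever improves tails at the expense of heads, stop adjusting and reconsider the stain.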